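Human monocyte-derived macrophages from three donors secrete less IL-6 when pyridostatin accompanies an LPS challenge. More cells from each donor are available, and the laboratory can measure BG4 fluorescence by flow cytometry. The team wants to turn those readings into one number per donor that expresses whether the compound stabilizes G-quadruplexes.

Write mean fluorescence as B for vehicle, B + P for pyridostatin, B + L for LPS, and B + P + L + I for both, where I is their interaction.

Subtracting the challenged groups gives P + I. Concurrent or prior LPS can make I roughly −P, leaving no difference despite cytokine suppression.

Omitting LPS removes I. Therefore, at the secretion assay's dose and duration, calculate R = ligand alone / vehicle = 1 + P/B. Stabilization is supported when R exceeds one across donors.

The cancellation is documented only in a mouse line, so measure all four groups to estimate I here.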